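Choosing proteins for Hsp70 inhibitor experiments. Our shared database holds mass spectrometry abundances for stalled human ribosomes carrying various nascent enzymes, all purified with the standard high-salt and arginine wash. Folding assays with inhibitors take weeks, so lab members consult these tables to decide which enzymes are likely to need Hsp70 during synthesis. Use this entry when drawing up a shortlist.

Most people shortlist whatever retains Hsp70, but washing may create binding sites on the ribosome itself.

1. Compare small- and large-subunit abundances, because 40S loss uncovers proteins that may attract Hsp70.
2. Compare several chain lengths, because constant occupancy suggests a shared site.
3. Above all, map Hsp70 crosslinks, because abundance cannot give location. Confirm that the chain crosslinks to something.
4. Prioritize enzymes with length-dependent occupancy and direct Hsp70 contacts, since these support real binding.
5. Retest constant, ribosome-only cases with gentler washes, because this explanation has limited support and they may still be clients.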